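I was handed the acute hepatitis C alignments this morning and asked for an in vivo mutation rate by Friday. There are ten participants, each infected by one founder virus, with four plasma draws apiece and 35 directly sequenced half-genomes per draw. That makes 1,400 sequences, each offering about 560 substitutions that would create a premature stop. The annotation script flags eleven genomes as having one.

The natural first move is to put eleven into μ = 3N/T. With T = 1,400 × 560 opportunities, I would get 4.2 × 10⁻⁵ per nucleotide per cycle. But that assumes every stop is new. Defective genomes can persist, probably on proteins supplied by intact neighbours, so I might be counting one mutation's descendants.

Could matches be coincidence? With 140 genomes per person, I expect 560 × (140 × 139/2) × (μ/3)² matching pairs, or about 0.001. A match therefore points to inheritance, unless the site is a hotspot.

So I will first look for excess G-to-A changes at tryptophan codons in APOBEC3 contexts. If there is editing, those sites get their own rate, and I merge their repeats only with evidence of shared ancestry.

For the rest, I will pool each person's four draws and count each combination of position and substitution once. Checking draws individually would miss persistence. Identical genomes stay in T, and matches between people stay separate.

On Friday I will show the event-based rate, its exact Poisson interval, the repeats and the unmerged figure. Even my lower figure may be high, since lone stops can be inherited too.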